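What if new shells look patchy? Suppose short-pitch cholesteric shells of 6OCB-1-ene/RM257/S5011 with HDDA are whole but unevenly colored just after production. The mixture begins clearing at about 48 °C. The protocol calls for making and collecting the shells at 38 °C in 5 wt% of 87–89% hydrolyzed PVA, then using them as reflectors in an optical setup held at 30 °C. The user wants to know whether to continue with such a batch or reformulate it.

Start with the temperatures in the protocol, since they determine whether the PVA needs replacing. In 5 wt% of the 87–89% grade, these shells burst within seconds when they cool from the isotropic phase back into the cholesteric phase. Work that includes that passage calls for PVA that is at least 98% hydrolyzed.

Here the shells are made about 10 °C below clearing and are used at a still lower temperature. They never become isotropic, so the transition that triggers rupture never occurs. Cooling from 38 °C to 30 °C takes place entirely within the cholesteric phase, and partially hydrolyzed PVA works for shells that are made and kept in that phase. There is no reason to reformulate.

Uneven color straight after production is ordinary, because the liquid crystal has just been through a flow and needs time to align. Keep the batch in its present PVA, give it the normal anneal of about 12 hours at 38 °C, and move it to the setup at 30 °C.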